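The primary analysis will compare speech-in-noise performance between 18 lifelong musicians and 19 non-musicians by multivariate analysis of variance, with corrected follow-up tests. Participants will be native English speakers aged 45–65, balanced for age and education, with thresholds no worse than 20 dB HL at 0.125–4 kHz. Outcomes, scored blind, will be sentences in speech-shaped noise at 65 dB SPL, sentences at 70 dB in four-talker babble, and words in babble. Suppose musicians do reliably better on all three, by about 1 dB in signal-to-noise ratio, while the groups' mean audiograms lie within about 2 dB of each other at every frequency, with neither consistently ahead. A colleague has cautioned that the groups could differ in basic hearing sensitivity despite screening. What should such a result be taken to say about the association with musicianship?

The straightforward reading of such a result is that lifelong musicianship is associated with modestly better speech perception in noise in middle age. An advantage of about 1 dB is small but meaningful, since near threshold it corresponds to very roughly ten percentage points of sentence intelligibility.

That reading would be undermined if the musicians simply had more sensitive hearing. Screening alone does not exclude this, because two groups can both pass a 20 dB HL criterion and still differ. To explain the result, however, the musicians would need consistently better thresholds, by enough to affect how much of the speech they could hear. Here the mean audiograms would lie within about 2 dB, with neither group consistently ahead. Moreover, at presentation levels of 65–70 dB, audibility for these listeners is limited chiefly by the masking noise, so a 2 dB difference in quiet thresholds would translate into far less than a 1 dB change in the signal-to-noise ratio required. Differences of that size and mixed direction could not plausibly yield the same advantage on all three tests.

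The straightforward reading therefore holds. The result will be reported as an association between lifelong musicianship and a speech-in-noise advantage of about 1 dB, across sentences and words and in both masker types, in adults of comparable age, education and audiometric sensitivity. Because participants chose whether to become musicians, it will be worded as an association, without claiming that training caused it.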